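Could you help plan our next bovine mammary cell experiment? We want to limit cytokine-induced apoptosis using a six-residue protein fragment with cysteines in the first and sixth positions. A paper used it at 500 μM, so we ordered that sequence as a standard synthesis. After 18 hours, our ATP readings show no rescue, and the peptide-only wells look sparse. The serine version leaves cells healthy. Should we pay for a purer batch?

The usual response is to buy higher purity, exchange the counterion and prepare fresh stocks, but all three leave the peptide's ends unchanged. Standard synthesis leaves them free. With terminal cysteines, that form can severely damage cells even when the capped form protects. Your harmless serine analog cannot establish the cysteine peptide's safety.

1. Compare the certificate with the paper's methods. If yours shows H- and -OH, reorder both peptides N-acetylated and C-amidated. This matters most.

2. Expose cells to the old and new peptides alone at 10–600 μM for 18 hours, keeping medium and density unchanged. The toxicity is poorly characterized, so you need your own curve. Adding catalase tests the unproven idea that peroxide causes it.

3. Compute 100 × (treated − blank)/(untreated − blank), and keep doses scoring around 90% or higher.

4. Reduce the capped peptide for 30 minutes at 37°C with at least one dithiothreitol per disulfide, matching carryover in every control.

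5. Add it alongside the cytokine, then measure both ATP and membrane integrity.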